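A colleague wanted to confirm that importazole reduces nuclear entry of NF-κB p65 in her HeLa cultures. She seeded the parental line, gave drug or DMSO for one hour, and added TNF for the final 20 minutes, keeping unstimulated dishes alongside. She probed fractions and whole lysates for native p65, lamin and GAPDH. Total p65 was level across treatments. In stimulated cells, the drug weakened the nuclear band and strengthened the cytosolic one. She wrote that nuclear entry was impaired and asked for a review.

Keep the interpretation, and finish with the ordinary comparison of normalised bands.

Extra care is needed when the protein comes from a transiently transfected plasmid. Importazole can reduce the abundance of such proteins within a few hours, so both fractions may fade and nuclear loss may exaggerate the transport defect. That calls for a non-nuclear control carrying the same tag. The decline is not seen everywhere, and anyone using plasmids should look for it in their own whole lysates.

Here the antibody detects the cells' own p65, and TNF mobilises a pool that already exists. No plasmid is involved, and her lysates show that the total held steady. A tagged control would have nothing to correct.

She can complete the work in these steps.

1. Confirm that lamin is confined to the nuclear fractions and GAPDH largely to the cytosolic ones, and use exposures within the linear range.
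2. Divide nuclear p65 by lamin and cytosolic p65 by GAPDH for every sample.
3. Verify that TNF clearly raised nuclear p65 in the DMSO dishes, since inhibition can only be measured against a working stimulus.
4. For each treatment, subtract the unstimulated nuclear value from the stimulated value to obtain the induced increase.
5. Calculate percentage inhibition as 100 × (1 − increase with drug / increase with DMSO).
6. Obtain at least three independent experiments and plot each result, showing the cytosolic and total signals alongside.

If the pattern repeats, she can report that importazole impairs TNF-induced nuclear accumulation of p65, consistent with a role for importin β1. Immunofluorescence would provide a useful independent view of the same shift.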